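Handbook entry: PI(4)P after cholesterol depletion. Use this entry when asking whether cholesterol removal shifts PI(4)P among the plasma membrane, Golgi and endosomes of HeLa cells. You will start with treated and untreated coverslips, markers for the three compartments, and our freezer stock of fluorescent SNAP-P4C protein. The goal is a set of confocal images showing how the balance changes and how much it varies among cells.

These images form when probe binds unoccupied lipid that survives processing. Antibodies need digitonin to show Golgi PI(4)P and saponin to show surface PI(4)P. P4C reveals both, plus endosomes, in saponin alone.

1. Keep all coverslips on one protocol, because dividing them between detergents destroys within-cell comparisons.
2. To preserve membranes, add 37°C PBS containing 4% paraformaldehyde and 0.2% glutaraldehyde. Leave for 20 minutes on the bench.
3. Rinse twice and neutralize leftover aldehyde with 50 mM ammonium chloride for 20 minutes.
4. Chill on ice in 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂, pH 7.2.
5. Incubate on ice for 45–60 minutes in that buffer with 5% BSA to block, 0.5% saponin to permeabilize and 500 nM probe to stain.
6. Wash cold three times. Secure the probe with 2% paraformaldehyde, allowing 10 minutes each on ice and at room temperature, then quench, rinse and mount.
7. Since support is largely qualitative, test each pool with separate 30-minute, 100 nM treatments. GSK-A1 should chiefly dim the surface, PI4KIIIβ-IN-10 the Golgi, and PI-273 endosomes and some Golgi.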